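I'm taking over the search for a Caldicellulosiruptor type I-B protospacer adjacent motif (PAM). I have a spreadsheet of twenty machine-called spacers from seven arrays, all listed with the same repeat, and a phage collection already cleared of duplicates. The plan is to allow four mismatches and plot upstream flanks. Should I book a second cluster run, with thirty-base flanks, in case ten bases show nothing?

Duplicate phages inflating a motif would normally be my first worry, but they have been removed. What I notice instead is that one algorithm has made seven boundary decisions, each on scant material. A method given the same weak evidence repeatedly can make the same mistake repeatedly, so agreement tells me little.

These arrays average about four repeats. If the first and last have decayed, that can probably shorten the called repeat, leaving the remainder on every spacer. An eight-base remainder would add about six mismatches, and I allow four. At the 5′ end it would also put the PAM within the stretch I'm calling the protospacer. A thirty-base flank only reaches farther from it, so I'd get two empty plots and blame the phage collection.

The time is better spent before the first run, finding out whether the spacers share an end that belongs to the repeat. I'll fetch the arrays with surrounding DNA and orient them against a characterized related repeat. Then I'll pile up the distinct spacers from each end and score conservation by column. If several terminal positions barely vary, I'll transfer them to the adjoining repeats, extend the outermost repeat equally, and confirm that the internal copies agree. I'll book one run, with ten-base flanks, for the spacers that come out of that check.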